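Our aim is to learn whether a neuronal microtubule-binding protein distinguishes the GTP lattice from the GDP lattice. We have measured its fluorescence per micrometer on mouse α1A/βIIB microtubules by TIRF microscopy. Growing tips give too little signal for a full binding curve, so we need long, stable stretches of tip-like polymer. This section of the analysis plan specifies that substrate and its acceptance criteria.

Binding data from a hydrolysis-deficient lattice reflect the mutation as well as the nucleotide. Pure human αE254Q, despite its minimal substitution, assembles too readily, bends, and expands only about half as much as the best mimic. A protein that senses spacing could therefore show a misleading preference.

Our substrate will contain a minority of αE254Q in αE254N, initially 2 µM and 8 µM with 1 mM GTP. Because this recipe comes from human α1B/βIII, we will titrate it afresh.

Seeded reactions with 40 nM fluorescent EB3 will cover 5–30% Q closely, plus each pure mutant and mouse wild type. A saturating exponential fit will locate the fraction with wild-type plus-end speed. Acceptance requires straight growth and uniform EB3 coverage, followed by wild-type-like on-rate, nucleation, persistence length and protofilament number. Mass spectrometry of pellets will verify composition.

Binding curves will then be collected without EB3, which alters the lattice. We will label affinities as mimic values, since even the human mixture holds EB3 roughly threefold more tightly than real tips do.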